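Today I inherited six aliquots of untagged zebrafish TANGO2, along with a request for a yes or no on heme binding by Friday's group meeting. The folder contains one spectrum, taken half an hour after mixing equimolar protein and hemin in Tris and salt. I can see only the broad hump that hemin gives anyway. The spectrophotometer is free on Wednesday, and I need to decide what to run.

I should follow matched mixtures, with and without 5 mM fresh DTT, for six hours in the dark. That old scan settles little, because ferric hemin can take four hours or more to give a peak, while DTT can speed and boost it. I'll use 10 µM each of protein and hemin, scan hourly, and track 412 nm after subtracting blanked, equally aged controls of each component in each buffer. Rates for animal homologs are uncertain, so I'll find my own plateau before titrating. Any verdict waits until I have both curves.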